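What else does your cell-specific label mark? Fly researchers use a genetic driver called VGAT-Gal4 to manipulate neurons that signal with GABA. In larvae, it is also active in insulin-producing cells that control growth. A change in body size can therefore be attributed to GABA neurons when other cells may be responsible.

The difficulty is general: a tool's name records what it was meant to select, while its actual reach has to be established in each setting.

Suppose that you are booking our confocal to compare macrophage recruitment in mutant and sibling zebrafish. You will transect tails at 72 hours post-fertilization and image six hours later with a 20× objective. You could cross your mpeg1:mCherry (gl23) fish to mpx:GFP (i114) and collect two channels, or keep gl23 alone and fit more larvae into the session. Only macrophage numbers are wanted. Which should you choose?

The quicker option leaves cell identity to one unconfirmed label, which silently pools every population expressing it. Your red reporter corresponds to the fly driver, macrophages to the GABA neurons, and neutrophils to the insulin cells. The count will run high, and a mutation affecting only neutrophils could be published as a macrophage defect.

We recommend two channels, because gl23 also labels some neutrophils. With this pair and injury, expect both colours in around one labelled cell in seven. Fly workers must genetically spare their unwanted cells, but you are only observing, so you can exclude yours during analysis. Bring single-transgenic siblings for setting thresholds, and take stacks through the whole tail. Work in slices so that overlapping cells can be separated. Enter uniformly double-positive cells as neutrophils, and count a red cell as a macrophage only if green is absent or confined to inclusions.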